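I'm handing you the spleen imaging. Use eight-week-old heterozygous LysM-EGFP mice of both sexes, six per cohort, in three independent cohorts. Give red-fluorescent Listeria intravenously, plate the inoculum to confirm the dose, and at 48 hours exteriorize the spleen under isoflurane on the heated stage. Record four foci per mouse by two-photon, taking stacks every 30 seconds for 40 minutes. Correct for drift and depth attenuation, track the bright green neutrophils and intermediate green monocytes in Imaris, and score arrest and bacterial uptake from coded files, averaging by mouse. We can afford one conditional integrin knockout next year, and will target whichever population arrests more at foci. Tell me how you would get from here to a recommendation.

The knockout decision depends on assigning each arrested cell to the right population, so the question is which errors could reverse the ranking. Drift can make stationary cells appear mobile, and depth dims fluorescence, but both are corrected. The reporter disrupts one lysozyme allele, but heterozygotes retain a working copy. Anaesthesia and surgery may alter motility, although the stage is heated and both populations share the same preparation.

Cell identity is harder to defend. LysM-EGFP reports promoter activity in neutrophils, monocytes and macrophages. Neutrophils are generally brightest at rest, but 48 hours of infection can recruit dimmer, immature neutrophils and alter expression in activated monocytes. Resident macrophages may also fall in the intermediate range, and being stationary and phagocytic, they would score as arrested monocytes containing bacteria. Conversely, a monocyte packed among neutrophils can pick up their signal and score as bright. Because crowding accompanies arrest, these errors are tied to the outcome, and neither depth correction nor coded files removes them.

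Flow cytometry could reveal overlapping expression, but would not identify the tracked cells. That requires independent labels in the movies, in colours separable from EGFP and the red bacteria.

The one change is therefore to assign identity by markers, since brightness alone carries a substantial risk of selecting the wrong lineage. Use low-dose far-red anti-Ly6G for neutrophils and a spectrally distinct CCR2 reporter for monocytes, confirming in a pilot that the antibody reaches focus interiors without depleting or slowing cells. Then run the cohorts as planned, comparing arrest within each mouse, with uptake as supporting evidence. Recommend the population that consistently arrests more across cohorts, or neither if the ranking is unstable. The need for independent identification is fairly certain, while the integrin dependence of arrest remains for the knockout to test.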